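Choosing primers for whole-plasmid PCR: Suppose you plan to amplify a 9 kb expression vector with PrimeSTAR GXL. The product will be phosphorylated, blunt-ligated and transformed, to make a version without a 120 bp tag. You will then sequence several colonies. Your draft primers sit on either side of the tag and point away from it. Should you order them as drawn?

A product of outward primers carries the oligos at its ends and omits whatever lies between them on the circle. That is a drawback when you want to read an existing plasmid completely. For that job, GXL with an inward pair spanning about 130 bp gives a gap-free long product from 8–11 kb circles.

Here, however, omitting the tag is the purpose. An inward pair would keep it and introduce an unwanted duplication on ligation. Order the outward primers as drawn, ligate as usual and sequence the clones, including the new junction.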